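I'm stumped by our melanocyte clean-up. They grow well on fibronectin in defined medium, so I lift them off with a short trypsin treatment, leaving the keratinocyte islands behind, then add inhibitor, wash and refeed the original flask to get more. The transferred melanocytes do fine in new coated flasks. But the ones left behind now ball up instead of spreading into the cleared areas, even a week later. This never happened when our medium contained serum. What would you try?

I would put fibronectin back into the original flask. Trypsin digests the coating as well as releasing cells, so the cleared areas probably offer little to grip. Serum used to recoat them with vitronectin and fibronectin at every feed, whereas your defined medium doesn't. That also explains why the transferred melanocytes do well on a new coating.

After the inhibitor and wash, add fibronectin at about 5 to 10 µg/mL in a small volume of warm medium. Leave it overnight, then feed normally, and repeat after each harvest. Albumin competes for the plastic, so if your medium contains much of it, apply the fibronectin in basal medium for 30 to 60 minutes first.

For a quick test, treat matching cultures with and without fibronectin, and move some rounded cells into a freshly coated well. Spreading within a day or two after recoating confirms the diagnosis. If only the transferred cells spread, the old surface is still the problem and recoating in place isn't sufficient.

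If fibronectin doesn't help, I would consider these next:

- Residual trypsin may be damaging the cells and new coating, since there is no serum to mop it up. Use fresh soybean inhibitor in at least an equal volume, following the supplier's ratio, and wash twice.
- Repeated exposure may have injured the remaining cells, particularly if they also fail in the fresh well. Check viability, use 0.025% to 0.05% trypsin and stop as soon as the melanocytes release. Accutase is a gentler option, but you will need to retime the selective lift.

The dependable fallback is to stop reusing the surface. Take your melanocyte harvest, then lift everything left and reseed the mixture into a newly coated flask, repeating the separation once it has recovered. I would do that with the week-old flask now. Spin down its spent medium and include those cells too, as loosely attached melanocytes are easily lost at each feed.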